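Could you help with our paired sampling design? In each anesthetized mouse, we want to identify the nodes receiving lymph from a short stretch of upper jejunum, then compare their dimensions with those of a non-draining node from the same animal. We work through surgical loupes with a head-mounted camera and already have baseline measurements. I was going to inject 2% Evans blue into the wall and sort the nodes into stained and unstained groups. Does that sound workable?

Your groups will be created by wherever the tracer travels, and 2% Evans blue, like Chicago blue, spreads enough to stain your intended controls. Inject 10 µl of black Chinese calligraphy ink subserosally instead, and classify nodes at one minute. It remains localized and labels draining nodes within seconds. Don't accept India ink or graphite as replacements, because they show no drainage and would make true targets resemble controls. AMI works, though evidence is qualitative and covers single brands, so first confirm compact deposition and prompt node darkening in the ileum.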